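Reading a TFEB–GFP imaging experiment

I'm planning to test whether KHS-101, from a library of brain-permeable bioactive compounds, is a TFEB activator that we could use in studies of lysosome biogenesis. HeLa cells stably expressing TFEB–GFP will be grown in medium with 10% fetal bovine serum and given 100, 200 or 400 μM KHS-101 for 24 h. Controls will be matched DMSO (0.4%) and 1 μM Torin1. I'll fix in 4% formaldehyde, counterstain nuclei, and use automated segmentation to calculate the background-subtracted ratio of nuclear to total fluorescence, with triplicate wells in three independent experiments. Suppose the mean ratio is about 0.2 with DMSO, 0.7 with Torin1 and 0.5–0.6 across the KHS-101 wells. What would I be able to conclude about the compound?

A rise from 0.2 to 0.5–0.6 is large, and Torin1 shows that the reporter responds. The difficulty is the state of the cells after 24 hours at 100–400 μM. KHS-101 is biologically active at low micromolar concentrations, where it can already disturb mitochondrial metabolism and kill susceptible tumour cells. It is also a lipophilic amine, a type of compound that tends to accumulate in lysosomes and damage membranes at high doses. Serum binding will lower the free concentration, but is unlikely to provide enough protection at tens of times the usual dose. Since lysosomal damage, mitochondrial stress and loss of mTORC1 activity all send TFEB into the nucleus, injury could account for the entire shift.

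The measurement itself would also suffer. Dying cells round up, shrink and leak cytoplasmic protein, all of which can raise the nuclear fraction without any import. Detached cells are lost during fixation, while automated segmentation still returns ratios for whatever remains. Neither DMSO nor Torin1 controls for this, and the plan includes no measure of viability.

The flat response over a fourfold dose range offers no reassurance. It could represent saturation, but fits equally well with severe injury at every dose or with precipitation limiting the dissolved concentration.

The likeliest reading is therefore stress-driven or artefactual nuclear signal in damaged survivors, with substantial cell loss. These data would not establish KHS-101 as a usable TFEB activator, although they would not exclude activity at lower doses. Nuclear counts and morphology should be checked first, followed by a titration from roughly 0.3 to 20 μM at about 3, 6 and 24 hours with a viability readout. Its use for lysosome biogenesis would be justified only if healthy cells show translocation together with TFEB-dependent target gene induction and an increase in functional lysosomes.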